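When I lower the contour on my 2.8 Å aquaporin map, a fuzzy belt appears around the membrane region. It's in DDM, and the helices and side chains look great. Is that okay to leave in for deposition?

Yes, leave it in. That belt is the DDM micelle around the hydrophobic surface of your aquaporin. It looks fuzzy because the detergent is disordered, and seeing it at low contour is entirely normal in a good 2.8 Å map.

Deposit the map without erasing the belt, along with both unfiltered, unmasked half maps and ideally the mask used for the FSC. Set the recommended contour to a level that shows the side chains clearly, since the validation report uses it to calculate atom inclusion. Leave the belt unmodelled, and only build individual detergent or lipid molecules where there is distinct density to support them.

For figures, you can hide the micelle or show it as a transparent surface to mark the membrane region. Just say which you did in the legend.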